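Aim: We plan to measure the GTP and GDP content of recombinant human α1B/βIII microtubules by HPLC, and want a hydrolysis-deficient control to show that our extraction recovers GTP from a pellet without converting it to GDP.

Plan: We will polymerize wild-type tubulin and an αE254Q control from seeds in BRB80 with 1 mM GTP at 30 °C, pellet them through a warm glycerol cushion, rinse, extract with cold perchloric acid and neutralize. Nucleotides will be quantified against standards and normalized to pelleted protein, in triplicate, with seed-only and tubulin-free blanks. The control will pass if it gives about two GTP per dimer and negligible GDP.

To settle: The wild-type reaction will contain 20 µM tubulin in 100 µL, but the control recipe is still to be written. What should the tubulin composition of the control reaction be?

The residue we are mutating sits on α-tubulin, but it acts on the GTP bound to β-tubulin in the neighboring dimer along the protofilament. Each incoming dimer therefore determines whether the one beneath it hydrolyzes its nucleotide. The other GTP, bound to α-tubulin itself, is never hydrolyzed. We expect about one GTP and one GDP per wild-type dimer, and two GTP only when essentially every interface has a mutant α subunit.

This rules out stretching the mutant with wild-type protein. A mixture might give stable microtubules and a good pellet, but our HPLC counts nucleotide throughout the lattice. With equal incorporation of the two, we would expect roughly 1.5 GTP and 0.5 GDP per dimer, and could wrongly blame the extraction for that GDP.

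We have little reason to think the mutant needs help assembling. Polymerization requires GTP binding rather than hydrolysis, and a lattice that retains GTP should be more stable. It may nucleate on its own and give more numerous, shorter microtubules. That would matter if we were imaging growth from individual seeds, but here we only need polymer that pellets, and normalizing to pelleted protein accounts for differences in yield. There is thus no clear reason to lower its concentration.

The seeds contribute a little protein and nucleotide, which our seed-only blank estimates. Free GTP carried into the pellet could flatter recovery, but the cushion, rinse and tubulin-free blank address that. Any GDP arriving on the purified dimers should largely exchange against the fiftyfold excess of GTP. Signal should also be ample, since 2 nmol of dimer would hold up to 4 nmol of GTP, and matching the wild-type input keeps the two extractions on a similar scale.

We can be confident in the straightforward recipe. We will use 20 µM α1B(E254Q)/βIII tubulin in 100 µL, with the mutant making up all of the soluble tubulin and the same small amount of seeds as in the wild-type reaction.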